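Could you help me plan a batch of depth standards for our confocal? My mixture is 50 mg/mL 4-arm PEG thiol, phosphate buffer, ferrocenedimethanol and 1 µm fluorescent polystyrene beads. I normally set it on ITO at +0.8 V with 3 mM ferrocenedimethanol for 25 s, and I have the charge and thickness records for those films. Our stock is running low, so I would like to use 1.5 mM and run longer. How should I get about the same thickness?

Go ahead at 1.5 mM, run to your usual charge, and fine-tune from a thickness measurement. Trading concentration for time breaks down when live cells are in the mixture, probably because they reduce the oxidized mediator before it can crosslink thiols. With E. coli, that leaves little gel below about 2 mM. Your particles are inert polystyrene, so that competing reaction is absent and the threshold does not apply. Bead suspensions can gel even at 0.5 mM.

1. Integrate the current from your good 3 mM runs, Q = ∫I dt, and take the mean as your target.
2. Prepare the new mixture with the same PEG concentration, buffer and bead loading. Keep the electrode area and the +0.8 V potential unchanged.
3. Label about 0.1% of the PEG with a fluorophore that contrasts with the beads. This lets you see the gel surface even where it holds no particles.
4. Use the same interval between filling the chamber and starting each run, so that any settling is consistent across the batch.
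5. Deposit until you reach the target charge. Halving the concentration roughly halves the current, which also decays during the run. Allow about two to four times your present duration, or 50–100 s, and let the integrated charge decide when to stop.
6. Rinse the first few films and take confocal stacks at several positions, using the same objective and settings as before. Compare thickness and bead distribution with your earlier records.
7. If the films are somewhat thin, extend the run, and if they are thick, shorten it. Some adjustment is normal because oxidized mediator has longer to diffuse away during a slower deposition.

Once the thickness is within your tolerance, make the rest of the batch at that charge and record each standard's measured depth.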